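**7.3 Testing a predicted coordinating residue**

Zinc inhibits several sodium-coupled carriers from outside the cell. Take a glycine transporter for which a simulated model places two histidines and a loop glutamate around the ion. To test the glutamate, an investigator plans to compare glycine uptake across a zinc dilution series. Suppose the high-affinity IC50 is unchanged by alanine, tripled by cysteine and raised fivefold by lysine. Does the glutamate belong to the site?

These curves leave the question open. The appealing interpretation is that water substitutes for the deleted carboxylate while the other replacements expose a true contact. However, in cultured cells the dopamine transporter loses zinc potency severalfold with the same two replacements at an alanine-tolerant aspartate that probably makes no contact. Lysine possibly repels the ion from afar, and cysteine may offer it a new thiol. In other carriers, assume that shifts of this size could be indirect. Persistence of a contact during simulation does not verify it.

Because the evidence is mixed across laboratories, examine the protein at hand. In any experimental structure with zinc bound, measure from the metal to the nearest side-chain oxygen. Coordination is supported at about 2–2.5 Å, even when alanine is harmless, whereas a much greater separation calls for testing nearer residues.

With only a model available, this investigator should list the glutamate as unassigned and reconsider the loop. The next experiment to try is an alanine series at the other candidates, following up well-expressed, active mutants with reduced high-affinity inhibition.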